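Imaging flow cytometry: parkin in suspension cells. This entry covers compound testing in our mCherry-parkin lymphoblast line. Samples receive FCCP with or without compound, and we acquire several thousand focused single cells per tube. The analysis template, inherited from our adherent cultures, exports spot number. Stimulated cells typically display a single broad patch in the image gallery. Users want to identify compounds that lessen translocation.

Score these samples by patch intensity relative to cytoplasm and by total patch area.

1. Make the spot mask admit whole patches, since inherited size limits may reject them.
2. Divide mean fluorescence inside the mask by that of the cell's remaining cytoplasm, which helps offset expression differences.
3. Sum the masked area per cell. A partly inhibited patch shrinks and fades yet remains one spot, so spot number can miss inhibition even when the FCCP control works.
4. Report the fraction of patchless cells, because they have zero area and no ratio.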